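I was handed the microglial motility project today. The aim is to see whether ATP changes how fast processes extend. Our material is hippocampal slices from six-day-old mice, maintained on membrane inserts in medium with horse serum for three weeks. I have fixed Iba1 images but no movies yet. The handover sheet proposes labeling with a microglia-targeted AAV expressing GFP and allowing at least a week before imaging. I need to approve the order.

Could I skip the special vector and the wait? I would try that with isolated neonatal mouse microglia in serum, where single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, labels within two days. Labs disagree on how reliably, so I would verify it even then. But my microglia remain inside slices, surrounded by neurons and astrocytes that a broadly active vector would also label. The existing plan stands. I'll approve the targeted vector, allow the week, and check GFP against Iba1 in the first slices.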